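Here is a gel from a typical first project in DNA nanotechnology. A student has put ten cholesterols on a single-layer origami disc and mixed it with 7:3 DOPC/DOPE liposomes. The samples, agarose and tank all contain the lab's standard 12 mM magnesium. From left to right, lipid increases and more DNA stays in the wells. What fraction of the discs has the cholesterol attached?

We cannot tell yet, because magnesium itself can glue DNA to these membranes. Extra salt in the tube is unreliable, as it disperses after loading. Eliminate magnesium from discs, liposomes, agarose and tank alike. Exchange the discs into buffered 500 mM NaCl to preserve their folding, prepare the liposomes to match, and run an ice-cold gel in plain 0.5× TAE. The fractional loss of the free band then measures binding. Not every lab finds this works, so verify that your discs look intact by microscopy and that cholesterol-free discs stay unshifted.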